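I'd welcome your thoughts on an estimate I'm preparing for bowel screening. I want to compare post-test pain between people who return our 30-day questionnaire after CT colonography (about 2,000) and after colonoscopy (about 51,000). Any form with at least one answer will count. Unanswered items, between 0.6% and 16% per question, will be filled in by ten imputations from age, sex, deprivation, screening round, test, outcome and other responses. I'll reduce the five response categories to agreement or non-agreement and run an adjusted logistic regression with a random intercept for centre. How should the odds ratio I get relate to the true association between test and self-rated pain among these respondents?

Let's follow a returned form through each step and ask what that step could do to the comparison. Accepting any form with one answer lets in a few nearly blank ones, but with no question more than 16% missing, at least 84% of the pain answers overall are real. People who never replied don't bias this estimate, because we have defined the target as respondents.

Next we fill the gaps, which could in principle manufacture or erase a difference. Leaving test out of the imputation would pull the odds ratio towards one, but we have included it, along with the covariates and related answers. Trouble would need skipping to depend on pain beyond what those predict, and to do so differently for the two tests. As a rough illustration, if 10% skipped the item and we underestimated their pain rate by five points in one group only, that group's rate would be off by half a point. That matters only for an association that is already marginal.

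Centre appears in our analysis but not in the imputation, so the filled values will slightly blur differences between centres. Adding it would be tidier, but with most answers observed, the effect on the test coefficient should be small.

Then we collapse five categories into two. We lose any shift between agreeing and strongly agreeing, but the same cut applies to both tests, so we still get a valid comparison of the odds of agreeing.

We should therefore expect the odds ratio, pooled across the ten imputations by Rubin's rules, to sit close to the true adjusted, within-centre association among these respondents, with no material bias in either direction. Its precision will be set mainly by the 2,000 colonography replies. If around 15% report pain, the 95% interval would extend roughly 15% either side of the estimate.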